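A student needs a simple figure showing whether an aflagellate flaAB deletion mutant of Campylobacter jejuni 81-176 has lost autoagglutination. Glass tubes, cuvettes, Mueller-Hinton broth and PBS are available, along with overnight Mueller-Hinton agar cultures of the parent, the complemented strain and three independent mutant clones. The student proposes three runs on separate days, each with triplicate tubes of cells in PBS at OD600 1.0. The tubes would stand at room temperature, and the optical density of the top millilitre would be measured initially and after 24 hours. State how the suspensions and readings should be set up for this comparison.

The spectrophotometer will report how much light is scattered by whatever remains in the top millilitre. For a fall to mean autoagglutination, cells must leave that layer because they clump and sink, and the strains must not differ greatly for some other reason.

Could single cells simply settle, especially a mutant that cannot swim? Campylobacter cells are very small, and I would expect them to sink only a few millimetres in a day, against a sampled layer around a centimetre deep in a narrow tube. That might lower the reading modestly, but it would hardly resemble the clearing produced by large aggregates. It would also make the mutant look more agglutinating, so it could not manufacture the expected loss.

Growth is no serious competitor, because this organism will not multiply in PBS at room temperature in air. That also leaves me no reason to prefer broth. Some cells may die or round up over 24 hours, but they still scatter light, and comparing each suspension with its own starting value handles small differences in initial density.

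The remaining step is from a difference in settling to the deletion itself. Phase variation or a secondary mutation could mislead in a single isolate, but three independent clones and a complemented strain address that directly. Separate days cover differences between cultures. I cannot find an unsupported step that would justify a pilot or another assay.

I would go ahead as the student proposes. Suspend the overnight plate growth directly in PBS, adjust each strain to OD600 1.0, and dispense equal volumes, say 2 mL, into identical narrow glass tubes in triplicate. Take the initial reading from a spare millilitre of each freshly mixed suspension, against a PBS blank. Leave the tubes upright and undisturbed at room temperature for 24 hours, then gently draw off the top millilitre and read it. Plot the percentage of starting OD remaining, with each day's mean as one point. A mutant that has lost autoagglutination should stay turbid while the parent and complemented strain clear.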